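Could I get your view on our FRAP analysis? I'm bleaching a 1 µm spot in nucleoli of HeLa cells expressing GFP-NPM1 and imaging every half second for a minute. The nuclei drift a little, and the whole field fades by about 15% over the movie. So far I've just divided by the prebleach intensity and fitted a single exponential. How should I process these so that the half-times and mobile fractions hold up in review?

I'd register the movies, double normalise, and then fit each cell separately. As it stands, the 15% fade lowers your mobile fractions and tends to shorten your half-times.

Correct drift with rigid-body registration, such as StackReg in Fiji, and check that the spot stays put within the nucleolus. Measure the spot, the whole nucleus and a cell-free background. Subtract background from both, divide spot by nucleus at each time point, and scale the prebleach mean to one. This corrects for both fading and the pool lost in the bleach. Then subtract the first postbleach value and divide by one minus that value, so the plateau gives the mobile fraction.

Keep the single exponential if the residuals are flat, with the half-time as ln 2 divided by the rate constant. Otherwise, read the half-time from a double exponential fit, without assigning mechanisms to the components. Call it an apparent half-time, since it depends on spot size. The easyFRAP tool handles most of this.

Your timing is adequate if half-times are around five to ten seconds. Image faster if they are shorter, and longer if the curve is still rising at a minute. Collect ten prebleach frames, and match spot size, bleach depth and expression level across conditions.

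For review, show 15 to 20 cells per condition in each of three independent experiments, run statistics on the experiment means, and include a fixed-cell control for reversible photobleaching.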